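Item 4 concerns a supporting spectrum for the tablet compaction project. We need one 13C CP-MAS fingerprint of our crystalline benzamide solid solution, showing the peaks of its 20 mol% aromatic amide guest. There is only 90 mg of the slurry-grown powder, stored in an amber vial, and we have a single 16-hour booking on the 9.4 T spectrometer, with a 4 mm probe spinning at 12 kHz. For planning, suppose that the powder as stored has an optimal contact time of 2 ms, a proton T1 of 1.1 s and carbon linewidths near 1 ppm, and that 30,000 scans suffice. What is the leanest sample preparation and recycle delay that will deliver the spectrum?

In cross-polarisation, the repetition rate is governed by proton recovery, and sensitivity per unit time peaks near 1.26 times the proton T1. With a T1 of 1.1 s, that is about 1.4 s. Adding 2 ms of contact and roughly 25 ms of acquisition brings 30,000 scans to just under 12 hours, leaving four hours for loading, tuning and referencing. Waiting five times T1 would take about 46 hours, and a fingerprint does not need full recovery.

Rigid aromatic amides can relax very slowly, which might suggest grinding or a paramagnetic additive. The planning value, however, applies to this powder as stored, and it already fits the booking. Such treatment would bring no needed gain and could change the solid form being fingerprinted. Proton spin diffusion should give host and guest a common T1 in a solid solution, so the guest needs no longer delay.

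A 4 mm rotor holds roughly 60 to 90 mg of a light organic powder, so the supply is adequate without filler and can be recovered afterwards. Lines of 1 ppm are about 100 Hz wide at this field, so the signal has decayed well within 25 ms. The resulting radiofrequency duty cycle is about 2%, which is ordinary for such a probe, and frictional warming at 12 kHz leaves the sample far below its melting range.

Spinning sidebands fall about 120 ppm from their parent peaks, placing those of the aromatic and carbonyl carbons essentially outside the region of interest. Some host and guest peaks may overlap, but further preparation would not separate them, and the stated scan count already covers sensitivity.

Pack the powder as stored directly into the 4 mm rotor, with no grinding, doping or other treatment. Use a 1.4 s recycle delay and the 2 ms contact time for 30,000 scans. On the stated figures, this can confidently be expected to deliver the spectrum in about 12 hours.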